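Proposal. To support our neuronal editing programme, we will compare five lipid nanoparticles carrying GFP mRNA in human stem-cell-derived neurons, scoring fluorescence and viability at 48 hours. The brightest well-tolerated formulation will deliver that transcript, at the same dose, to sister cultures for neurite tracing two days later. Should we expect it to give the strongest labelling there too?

Review. A reporter screen within an editing programme made me check what the selected particle will eventually carry. Such screens can go wrong when the payload changes afterwards. With Cas9 mRNA and a guide, a formulation far ahead on GFP can fall behind on neuronal editing, probably because those RNAs are packaged, protected or released differently. Choosing a particle for that purpose requires an editing comparison.

In this aim there is no change of payload. The screen uses the very transcript needed for tracing, in matching cells, at the same dose and interval, so brightness directly measures the property wanted.

I would expect the leader to label most strongly, within ordinary variation between wells and batches. Run the screen as written, keep the brightest formulation that leaves the neurons healthy, and drop the others.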